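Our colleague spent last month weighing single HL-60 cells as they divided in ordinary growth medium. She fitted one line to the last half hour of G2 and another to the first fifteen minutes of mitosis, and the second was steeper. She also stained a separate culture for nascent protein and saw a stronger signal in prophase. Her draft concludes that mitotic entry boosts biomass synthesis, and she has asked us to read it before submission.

The steeper fit covers exactly the period when animal cells swell. Water itself weighs almost nothing in medium, but solutes entering with it can add buoyant mass. Her staining seems to corroborate the slope, yet translation can rise while swelling accounts for the excess. Switching to dry mass would not help, because that includes solutes too.

She should repeat the recordings with vehicle and with EIPA, trying 10 µM from one to four hours before mitosis onward. The dose must suppress the volume increase while sparing G2 growth, and her entry marker must work without swelling. After dividing each slope by mean mass, she should compare the mitotic-to-G2 ratios. The difference between group means estimates the swelling-associated part.

She also needs ten-minute O-propargyl-puromycin pulses in both conditions, comparing prophase cells, positive for phospho-histone H3 and cyclin A, with G2 cells. EIPA also affects pH and macropinocytosis, so this check is essential. Losing the excess with translation intact points to swelling. Losing both settles nothing. If the excess persists, her conclusion becomes more plausible.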